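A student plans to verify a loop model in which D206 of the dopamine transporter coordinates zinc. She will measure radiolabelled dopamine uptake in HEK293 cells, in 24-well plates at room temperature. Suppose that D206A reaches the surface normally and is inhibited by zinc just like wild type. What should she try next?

A prediction would have failed its simplest test, which invites harsher tests until one responds. Yet the more a probe adds to a system, the more likely it is to produce an effect of its own.

Here the tempting probes are lysine, whose charge can act at a distance, and cysteine, which can itself bind zinc. Both can weaken zinc potency severalfold at position 206, although this aspartate probably never touches the metal. She would end up defending a doubtful loop. Findings differ between laboratories, so she needs her own check.

Modest shifts from these substitutions cannot rescue a contact after a silent alanine, even though silence alone does not exclude one. She should mutate other candidates, beginning with D191, and titrate zinc from submicromolar to millimolar beside wild type and a mutant lacking an essential ligand. She should then measure both aspartates' distances to the metal in zinc-bound structures before assigning either.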